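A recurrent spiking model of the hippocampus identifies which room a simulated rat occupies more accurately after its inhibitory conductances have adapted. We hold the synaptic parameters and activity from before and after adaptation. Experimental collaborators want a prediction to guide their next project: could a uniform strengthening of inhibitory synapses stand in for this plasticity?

Start with one spike. It opens a conductance of mean peak G that decays over time τ, transferring, near rest, a charge of magnitude

Q ≈ Gτ|V_rest − V_reversal|.

Overall balance is therefore g = Q_I/Q_E. Adaptation changes g and also allocates inhibition according to each cell's drive. Shuffling retains these unequal weights but misallocates them, so it can ruin decoding even where uniform strengthening would succeed.

To isolate the global change, we must begin with random weights from the unadapted distribution. Because g is proportional to inhibitory weight, multiplying those inhibitory weights by g_adapted/g_unadapted reproduces the final balance. Hold them fixed and reuse the inputs.

Since Q is approximate, verify agreement in rates, irregularity, correlations and leading component variance, adjusting g if needed. Refit each network's decoder and measure held-out accuracy over seeds.

The total gain splits into (scaled − unadapted) + (adapted − scaled). Hence the unexplained share is

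F = (adapted − scaled)/(adapted − unadapted).

If its interval lies near zero, predict that uniform strengthening can substitute. Test more similar rooms before extending that prediction to finer discriminations.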